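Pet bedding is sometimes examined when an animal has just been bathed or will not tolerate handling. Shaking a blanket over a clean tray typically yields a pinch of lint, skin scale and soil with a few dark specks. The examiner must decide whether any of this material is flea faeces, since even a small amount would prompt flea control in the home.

Magnification seems the surest approach, but a lone fragment is easily lost among dirt on a slide. Flea faeces consist largely of dried blood, so on wet paper the same fragment produces a spreading stain. Traces are therefore best sought in both ways.

Remove hair and lint, and divide the dry residue equally. Spread one portion on white blotting paper and add three drops of water. After ten minutes of drying, tap the reverse and inspect for reddish halos. Mount the second portion in liquid paraffin and search the entire coverslip in rows at ×40 total magnification, using moderate light and a lowered condenser. Flea dirt appears as dark red, round or comma-shaped particles. A single halo or typical particle is a positive result, and dirt is "not detected" only when both portions are negative.

Scabs also stain paper, and coloured soil may confuse the reading, so interpret paper-only positives with care. The advantage of paper is known from dog brushings and remains uncertain for bedding. Recording each result separately shows what it adds.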